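When measuring visual BOLD responses in awake, head-fixed pigeons, it seems natural to use unrewarded viewing and ban drinking to protect the images. Yet habituated, pedestal-fixed pigeons move their heads about as little while drinking as at rest, and temporal signal-to-noise stays similar with single-shot RARE (fast spin-echo) imaging at 7T. This holds over sessions longer than an hour. Rigid fixation and avian skull anatomy are likely but unproven explanations for the stillness.

Water is worth considering even without a task, as habituated pigeons can close their eyes and appear to doze in a dark scanner. That observation is less certain, and its frequency and cost to the signal aren't established. Relaxation and lack of engagement may explain it.

The following procedure yields measurable responses, although an advantage over unrewarded viewing isn't established.

1. After about three weeks of habituation, and with ethical approval, withhold water the night before scanning.
2. Fix the head by an implanted pedestal, leaving the lower jaw free. Log drinking with a piezoelectric jaw sensor and a reference sensor.
3. Give water during each 2 s light without requiring a response, then leave 28 s of darkness. A starting dose, borrowed from rewarded tasks, is 0.2 ml offered for 1 s.
4. Acquire five runs of 30 trials with RARE. Locate the responsive entopallium, a primary visual area, in the first run and measure it in the other four.

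Expect a response of roughly 1% that peaks about 5 s after onset, with either red or green light.

Report this as a response to light plus water, since regression cannot separate events that always coincide. Don't assume that logging jaw movements or analyzing primary visual tissue removes reward effects. Jaw movements alone are accompanied by nucleus basalis activation. Even with them modeled, the entopallium and auditory, olfactory and limbic areas respond more to the rewarded than the unrewarded light in a Go/NoGo task, which may reflect reward or accompanying factors such as attention. If you need to isolate vision, unrewarded viewing with eye monitoring remains appropriate.

Don't assume that drinking is harmless in other species or with echo-planar imaging, where jaw movements can disturb the magnetic field even when the head is still.

Before depriving birds, film their eyes during light-only runs. If they doze, confirm that water keeps their eyes open, and include water-only trials to look for its own signal.

Keep unrewarded viewing if the eyes stay open and responses are stable, but if the birds doze and a light-plus-water response answers your question, let them drink during the scan.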